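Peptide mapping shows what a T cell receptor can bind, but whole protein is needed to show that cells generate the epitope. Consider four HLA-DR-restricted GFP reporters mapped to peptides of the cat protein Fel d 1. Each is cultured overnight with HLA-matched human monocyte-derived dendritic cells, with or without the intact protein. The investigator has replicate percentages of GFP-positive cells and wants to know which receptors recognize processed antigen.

Compare loaded with unloaded wells in the usual way. That comparison can mislead when dendritic cells make the antigen themselves, because displaying their own copy may raise the baseline and hide a true response. Fel d 1, however, is a cat protein that human cells do not make, so these unloaded wells are free of it. Divide the loaded percentage by the unloaded percentage, and accept a rise beyond replicate variation and that of an irrelevant receptor. Confirm that HLA-DR blockade removes the rise. There is no need to seek a quieter presenting cell.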